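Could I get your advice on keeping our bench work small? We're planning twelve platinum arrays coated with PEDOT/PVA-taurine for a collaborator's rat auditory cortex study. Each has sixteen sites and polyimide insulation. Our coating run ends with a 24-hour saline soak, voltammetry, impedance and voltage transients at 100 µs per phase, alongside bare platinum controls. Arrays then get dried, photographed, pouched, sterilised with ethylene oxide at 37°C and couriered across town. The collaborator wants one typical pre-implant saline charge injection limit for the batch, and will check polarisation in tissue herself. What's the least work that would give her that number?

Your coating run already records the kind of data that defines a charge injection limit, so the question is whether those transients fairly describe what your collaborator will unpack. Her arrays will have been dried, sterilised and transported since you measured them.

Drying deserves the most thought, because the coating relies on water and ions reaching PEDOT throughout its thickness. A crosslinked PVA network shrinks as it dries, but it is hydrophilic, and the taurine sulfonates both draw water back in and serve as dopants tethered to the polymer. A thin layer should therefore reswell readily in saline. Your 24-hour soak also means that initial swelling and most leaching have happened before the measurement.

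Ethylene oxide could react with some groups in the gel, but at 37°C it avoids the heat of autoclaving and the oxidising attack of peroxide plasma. Does a gentle cycle guarantee the same response to a 100 µs pulse? Such a short pulse depends on rapid ion movement, so a gel could reswell and keep its slowly measured capacity yet polarise differently. Your coating-run data cannot answer that.

Whether the limit really moves, and which way, is a matter for experiment and cannot be reasoned out. With PEDOT/PVA-taurine it tends to be lower after drying and ethylene oxide, while voltammetry may initially look preserved. The evidence is slight and establishes neither the cause nor a standard size of loss. Carrying the earlier number forward therefore risks promising her too much charge.

The least work is one short pulsing session on a couple of spares processed with the batch. After aeration, soak them in saline for 24 hours and repeat your transients with the same settings. Take the current at which polarisation, after subtracting access voltage, reaches your potential limit, multiply by 100 µs and divide by site area. Send that median and range as the pre-implant value, leaving her twelve pouches sealed.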